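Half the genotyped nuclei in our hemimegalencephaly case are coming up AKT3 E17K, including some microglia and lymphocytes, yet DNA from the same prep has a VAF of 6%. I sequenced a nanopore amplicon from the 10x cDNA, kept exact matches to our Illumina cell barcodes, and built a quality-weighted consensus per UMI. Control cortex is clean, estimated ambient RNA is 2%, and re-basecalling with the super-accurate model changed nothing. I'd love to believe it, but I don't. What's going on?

You're probably counting spurious molecules with real barcodes, so check their UMIs against Illumina too. My best guess at the source is PCR chimeras. Incomplete products prime on other AKT3 molecules, joining a real barcode to someone else's allele. E17K is far from the barcode in a 3' library, leaving plenty of room for switching. Exact barcode matching and better basecalling can't catch this, and control cortex has no mutant allele to swap.

A 6% VAF implies about 12% heterozygous nuclei, or fewer calls given allele dropout, so I'd check these in order:

- Build a strict call set, keeping only barcode and UMI pairs that Illumina assigns to AKT3. You'll lose some real molecules, but the rest have separate support. Recheck against the VAF.
- Chimeras should give mutant UMIs with few reads or mixed alleles. Plot reads per UMI, drop the low-support peak, and require around 80% agreement. A consensus from one read filters nothing.
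- UMI errors can make one molecule look like several, which is particularly damaging if any mutant UMI makes a nucleus positive. Merge UMIs within two edits.
- Some enrichment may be real, if mutant nuclei yield more AKT3 and are genotyped more often. Compare genotyping rates by cell type, though this wouldn't explain lymphocytes.

If the fraction stays high, raise the minimum reads per UMI through 3, 5 and 10, looking for a plateau. Failing that, reamplify the original cDNA in duplicate with more template, fewer cycles and longer extensions, keeping concordant calls. Chimeras from the initial cDNA amplification can survive that, so the fallback is ddPCR on sorted NeuN-positive and PU.1-positive nuclei.

Let strict calls decide which cell types carry E17K. Use barcode-only calls just to compare expression within those types, checking that strict calls agree in direction. Whether microglia can carry such variants is unsettled, so if they survive strict calling, check DNA before discarding them, ideally in single nuclei since sorts can be impure.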